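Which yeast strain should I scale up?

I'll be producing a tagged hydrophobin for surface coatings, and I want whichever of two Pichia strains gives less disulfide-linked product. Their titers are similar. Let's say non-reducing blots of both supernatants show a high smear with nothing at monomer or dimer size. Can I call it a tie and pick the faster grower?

Comparing non-reduced smears is standard, but two entirely oligomeric samples tie automatically, even if they differ. Find out whether yours do by trying partial reduction.

Match hydrophobin concentration and loading, then give both samples 4% final β-mercaptethanol for the same time and at the same temperature. Aim for monomer alongside oligomer, using less reagent if everything collapses and more if nothing does. If no dose moves the smear, suspect aggregation.

Score oligomer/(monomer + dimer + oligomer) from separate cultures. Favor the strain with reproducibly less oligomer left after treatment, and let growth rate decide if they still tie.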